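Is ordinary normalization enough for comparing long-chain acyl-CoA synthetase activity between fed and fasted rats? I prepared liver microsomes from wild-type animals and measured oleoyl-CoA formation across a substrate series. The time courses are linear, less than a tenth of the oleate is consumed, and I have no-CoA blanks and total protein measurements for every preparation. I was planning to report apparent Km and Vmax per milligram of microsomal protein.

Yes, go ahead. Extra controls are needed with recombinant ACSLs bearing a C-terminal tag, which can make ACSL6 around tenfold less active than N-terminal tagging does. That effect varies between labs, so anyone using tags should favor the N-terminus and check against untagged enzyme. Your wild-type rats make their own enzymes with native C-termini, so the issue does not arise.

Subtract each blank, divide by microsomal protein, and fit v = Vmax × [S] / (Km + [S]) for each animal. Then compare the groups, describing the result as total microsomal oleate-activating activity.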